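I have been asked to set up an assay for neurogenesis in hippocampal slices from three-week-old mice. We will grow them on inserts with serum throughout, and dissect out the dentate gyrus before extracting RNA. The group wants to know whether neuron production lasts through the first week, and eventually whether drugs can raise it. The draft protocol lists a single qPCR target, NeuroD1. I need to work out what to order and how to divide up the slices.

I cannot assume NeuroD1 will follow neuron production. In untreated interface cultures from week-old mice, switched to serum-free medium on day 5, its whole-slice level stays about constant while production falls by some nine-tenths. Doublecortin (DCX) and Hes5 both register that decline. Our age, medium and dentate-only RNA lie outside those conditions, so I need to test all three against actual newborn cells.

First, I will split each preparation into sister slices for RNA and for counting.

Second, I will collect RNA on days 0 and 7, in replicate pools of four to six slices. Day 0 must be freshly cut tissue. In the younger cultures much of the fall is over within three days, so a settling period could hide it.

Third, I will measure NeuroD1, DCX and Hes5, normalizing to ribosomal protein S12. With efficiencies near 100%, the relative level is 2^(−ΔΔCt), where ΔCt is target Ct minus S12 Ct, and ΔΔCt is ΔCt on day 7 minus ΔCt on day 0.

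Fourth, the counting slices get 10 μM BrdU for 48 hours, one set from day 0 and one from day 7. After 14 further days in culture, I will fix and stain them and count BrdU/Prox1 double-positive cells per dentate area.

Fifth, I will compare the readouts. If the counts clearly shift, I use whichever transcript shifts with them, for direction only. If none does, I count cells. Unchanged counts cannot validate an unchanged NeuroD1, so that outcome also means counting. This can expose a misleading marker, but it cannot explain one.

Before blaming culture for any decline, I will include fresh age-matched tissue, since normal maturation may contribute.

For the later drug work, DCX can disagree with an immature-neuron reporter, and which is right is unsettled. I will order three target primer pairs, S12 primers, BrdU and both antibodies, and rest every drug claim on counts.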